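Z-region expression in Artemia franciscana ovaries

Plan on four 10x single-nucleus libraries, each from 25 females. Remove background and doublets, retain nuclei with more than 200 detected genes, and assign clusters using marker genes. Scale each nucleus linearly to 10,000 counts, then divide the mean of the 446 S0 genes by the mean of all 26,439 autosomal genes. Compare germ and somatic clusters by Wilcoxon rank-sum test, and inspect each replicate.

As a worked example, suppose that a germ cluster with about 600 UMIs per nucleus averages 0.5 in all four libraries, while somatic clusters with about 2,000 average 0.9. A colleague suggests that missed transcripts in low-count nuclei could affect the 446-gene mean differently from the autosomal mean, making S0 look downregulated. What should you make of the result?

Let's count the molecules. S0 holds about 1.7% of these genes, so a 600-UMI nucleus should yield roughly nine S0 counts at a ratio of 0.9, against five at 0.5. A somatic nucleus yields about 30. Sampling noise is therefore around 45% per germ nucleus, but only about 5% for the mean of a hundred.

Could missed transcripts shift that mean? Random undersampling removes the same expected fraction from both gene sets. With zeros included, the smaller set is noisier but not systematically lower. Linear scaling cancels in the ratio, and our denominator rests on nearly 600 counts, so it is stable. The 200-gene filter barely selects on S0, which contributes so few genes. We would need S0 transcripts specifically to be captured about 45% less efficiently in germ nuclei, in all four libraries, and low depth alone does not do that.

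We should read this as a real reduction in relative S0 expression in that germ cluster, to about 55% of the somatic value. Thinning somatic nuclei to 600 UMIs should broaden their distribution while leaving its mean near 0.9. The result fits absent dosage compensation, although it cannot by itself distinguish that from partial repression.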